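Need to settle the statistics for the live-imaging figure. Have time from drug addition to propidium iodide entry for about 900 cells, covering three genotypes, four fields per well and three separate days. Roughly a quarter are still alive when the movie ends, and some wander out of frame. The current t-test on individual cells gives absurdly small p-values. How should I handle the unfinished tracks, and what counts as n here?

Treat the unfinished tracks as right-censored observations in a survival analysis, and count n as three independent days. Cells and fields are subsamples, and treating them as independent is what makes your p-values so small.

1. Give each cell a row with genotype, day, well, field, time and outcome. PI entry is an event. Censor survivors at the final frame and wanderers at their last visible frame. Include only cells present and PI-negative at drug addition.
2. Pool the fields and make a Kaplan-Meier curve for each genotype on each day.
3. Take the median time to death from each curve, giving nine values. If any curve fails to reach 50%, use restricted mean survival time throughout. This is the area under the curve up to a common cutoff.
4. Analyse those values by ANOVA with genotype as the factor and day as a block, taking logs if you use medians. Follow with Dunnett's test against the control, or Tukey's if all pairs matter. In Prism, this is repeated-measures one-way ANOVA matched by day.
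5. Show the survival curves beside the nine values, coloured by day. Report effect sizes with 95% confidence intervals, and give the numbers of days, cells and censored tracks in the legend.

A Cox model stratified by day with a random effect for well, using coxme in R, is useful if you have replicate wells and want cell-level covariates. It assumes proportional hazards and can be overconfident with so few experiments, so I'd use the simpler analysis here.

Censoring assumes that leaving the frame is unrelated to dying, but motile cells may be healthier. Compare losses across genotypes, then rerun with wanderers counted first as dying on exit and then as surviving to the end. If the conclusion holds, they aren't driving it. Should the result be borderline, plan a further set of independent days, since more cells will add little power.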